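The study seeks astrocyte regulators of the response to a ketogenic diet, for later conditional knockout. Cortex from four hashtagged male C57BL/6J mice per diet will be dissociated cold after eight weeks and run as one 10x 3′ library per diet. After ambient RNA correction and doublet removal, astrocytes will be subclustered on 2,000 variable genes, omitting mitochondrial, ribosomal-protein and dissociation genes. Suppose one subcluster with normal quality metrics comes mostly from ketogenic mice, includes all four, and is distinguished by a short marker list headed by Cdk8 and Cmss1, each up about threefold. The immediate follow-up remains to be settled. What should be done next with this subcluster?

Eight weeks is ample for astrocytes to adapt to ketosis, so a new state is plausible. Such adaptation would be expected to involve a coordinated set of metabolic or transport genes, however, and this list is short. Cdk8 is an appealing transcriptional regulator, but its pairing with Cmss1 needs explaining before it can justify a mouse cross.

Dissociation stress and doublets are unlikely explanations, given cold handling, gene exclusion and doublet removal. Representation of all four mice also excludes a single unusual animal. It does not exclude anything that happens after pooling. Each diet's cells wait in one tube, where leaked RNA accumulates, and then share one capture and amplification. Any peculiarity of that library would appear under all four hashtags.

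That matters for these particular genes. Mouse Cdk8 and Cmss1 contain intronic sequence resembling ribosomal RNA and can collect misassigned reads, often alongside Gm42418, Lars2 and Camk1d. A difference in rRNA carryover could raise them together threefold and split off a cluster. Omitting ribosomal-protein genes does nothing about rRNA, and ordinary quality metrics can remain normal. Ambient correction may also leave the signal, especially where the rRNA was captured from within the cells. A library artefact is therefore the most likely reading, though it is not yet demonstrated.

The existing data can separate the possibilities. Real induction should produce reads at the genes' 3′ ends and across their transcribed regions. Misassignment should produce narrow intronic piles over the rRNA-like segments, probably in other cell types from the same library as well.

The next step is to inspect read coverage at both loci, then recount with rRNA-like intervals masked and repeat the subclustering. The expectation, held with fairly high confidence, is that the subcluster will dissolve. It should supply no knockout candidates unless both the cluster and an exon-supported expression difference survive that reanalysis.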